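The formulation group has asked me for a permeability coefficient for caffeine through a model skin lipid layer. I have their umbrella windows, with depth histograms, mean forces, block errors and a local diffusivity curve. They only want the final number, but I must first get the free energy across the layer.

Resistance to permeation integrates exp(F/kT)/D, so false peaks would be amplified exponentially. A Gaussian process could create them if I pinned its noise to the block errors, because its length scale might collapse to fit whatever the kernel describes poorly. I will instead put two unknown variances on the covariance diagonal, one shared by histogram free energies and one by forces. I will sample them with the length scale and amplitude, allowing values well above sampling error. After checking the length scale against the window spacing, I can compute permeability from each sampled profile.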